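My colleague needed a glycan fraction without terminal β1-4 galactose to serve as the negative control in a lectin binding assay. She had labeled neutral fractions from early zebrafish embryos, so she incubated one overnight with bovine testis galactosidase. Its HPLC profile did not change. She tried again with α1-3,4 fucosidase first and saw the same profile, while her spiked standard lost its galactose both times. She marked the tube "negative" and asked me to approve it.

Reading an unchanged profile as a negative is routine, but it assumes that the enzyme can remove every terminal β1-4 galactose. Zebrafish material breaks that assumption. Its Lewis x antennae may bear an outer galactose, and the resulting Galβ1-4Gal is resistant to the bovine enzyme. Her second attempt was sensible for plain Lewis x, yet the outer galactose prevents defucosylation as well. Failure of both enzymes actually gives us reason to suspect it. Her spike vouches only for cleavage of galactose from GlcNAc.

I would relabel the tube "resistant, unresolved" and request LC-MS of every peak. She should look for hexoses left over after assigning three to the core and one to each antenna, then use MS/MS to distinguish extra mannose from a Hex2HexNAc1dHex1 antenna. Confirming linkage would take structural analysis or a β1-4-specific enzyme that demonstrably cuts a Galβ1-4Gal reference.

I will approve the fraction only if the residue is excluded throughout. Otherwise, her negative control might contain the very sugar it should lack, and a defined galactose-free standard would serve her better.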